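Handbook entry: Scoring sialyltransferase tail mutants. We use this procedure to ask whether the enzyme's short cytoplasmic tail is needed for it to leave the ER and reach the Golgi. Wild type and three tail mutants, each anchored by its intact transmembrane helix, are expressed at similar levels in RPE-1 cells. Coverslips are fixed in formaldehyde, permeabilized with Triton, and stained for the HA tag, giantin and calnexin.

Every construct spans the membrane, so there is no soluble pool to wash out. Such washout can make a poorly targeted peripheral protein look normal, which is why those proteins need their organelle share measured live. Here, score the coverslips as usual.

1. Keep imaging settings identical so that intensities are comparable.
2. Measure overlap with giantin and calnexin to distinguish Golgi delivery from ER retention.
3. Compare mutants with wild type across independent transfections to establish reproducibility.
4. Check that wild type gives its expected pattern, since labs report mixed effects of processing.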